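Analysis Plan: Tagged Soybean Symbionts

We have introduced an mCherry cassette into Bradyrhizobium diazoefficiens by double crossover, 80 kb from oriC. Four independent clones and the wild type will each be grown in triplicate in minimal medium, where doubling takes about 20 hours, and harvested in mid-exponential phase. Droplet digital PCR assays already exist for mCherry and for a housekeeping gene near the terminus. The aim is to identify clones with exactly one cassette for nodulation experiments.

Primary outcome. Copy number will be λ_mCherry/λ_neighbor from duplex wells, where λ = −ln(negative droplets/total droplets). The new neighbor assay will target a single-copy gene within 10 kb, outside the homology arms and absent from the vector.

Rationale. Ongoing replication inflates an origin/terminus ratio by 2^(C/τ), with C the replication time and τ the doubling time. Slow growth does not guarantee a small C/τ, so a correct clone could read about 1.5 against the housekeeping gene. The size of this effect in our cultures is unknown, and we will measure it without assuming a fork speed.

Controls. Native insertion site/neighbor in the wild-type replicates will define the single-copy range. Neighbor/housekeeping will be measured in every extract, including wild type. Any mCherry/housekeeping value will be divided by neighbor/housekeeping from that same extract, and no common correction factor will be applied.

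Decision rule. Clones within the single-copy range will be accepted after sequencing across the locus, even when their uncorrected housekeeping ratio is high. Clones reproducibly above that range will be tested for vector backbone and additional insertions.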